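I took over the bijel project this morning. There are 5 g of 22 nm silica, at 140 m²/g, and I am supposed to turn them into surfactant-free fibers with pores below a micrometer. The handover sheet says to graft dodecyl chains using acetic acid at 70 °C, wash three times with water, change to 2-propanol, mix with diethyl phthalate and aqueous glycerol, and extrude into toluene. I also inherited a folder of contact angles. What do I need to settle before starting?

The gap is between washing and changing solvent. My dispersion will still be around pH 3, and the particles will carry that weakly ionized state into the alcohol. I should expect pores near ten micrometers that way, roughly ten times too large.

So I will add 0.1 M NaOH while they are still in water, slowly, until the meter reads 7–8. Only then will I do two spins into 2-propanol, finishing at 30–40 wt%, and make the near-critical mixture with 16 wt% particles.

My instinct says that less charge means easier adsorption and earlier jamming, but that predicts the wrong direction here. The contact angles won't warn me, since they hardly respond to pH. The mechanism is unproven, so I won't assume that going higher helps.

Coverage and pH interact, so I'll cross 13% and 17% grafting with pH 7 and 8. At 4 silanols/nm², 13% takes 0.12 mmol of silane per gram. My best bets are 13% at pH 8 and 17% at pH 7. I'll image right through each fiber, since a fine rim can conceal a coarse core.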